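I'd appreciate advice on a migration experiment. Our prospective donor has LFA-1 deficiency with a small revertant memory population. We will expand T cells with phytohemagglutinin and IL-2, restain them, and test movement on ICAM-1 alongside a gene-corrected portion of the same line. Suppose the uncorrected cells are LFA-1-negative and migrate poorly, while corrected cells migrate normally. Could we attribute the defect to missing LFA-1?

Differences in genetic background would ordinarily be the first objection, but both samples come from one line.

You are also growing a mixture before testing it, which can strip out members that divide poorly. In this disease, revertant memory cells can fail to proliferate and all but disappear from a line. That misleads anyone who uses the line to count or characterise the patient's revertants.

Your question, however, needs only deficient cells and their corrected counterparts. The natural revertants may well be lost, but that leaves exactly the negative material you require, and your positive cells come from gene correction.

So yes, that rescue would support attributing the migration defect to missing LFA-1. Expand the line and run the comparison as you describe.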